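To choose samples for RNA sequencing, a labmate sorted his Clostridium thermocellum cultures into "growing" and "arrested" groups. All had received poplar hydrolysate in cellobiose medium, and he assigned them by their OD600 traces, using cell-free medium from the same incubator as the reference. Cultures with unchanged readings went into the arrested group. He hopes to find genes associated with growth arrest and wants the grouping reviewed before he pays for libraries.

The arrested group may contain growing cultures, which would blur his expression comparison. Tolerant and wild-type cells alike can decolorize poplar hydrolysate enough to read negative against that reference, so an unchanged reading can hide modest growth.

He should regroup using a time course in which each sample is read against water, centrifuged, and its own supernatant promptly read identically. Growth means that whole-sample OD minus supernatant OD rises beyond replicate noise. Because this correction has little direct validation, cell counts should also remain steady before he labels any culture arrested.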